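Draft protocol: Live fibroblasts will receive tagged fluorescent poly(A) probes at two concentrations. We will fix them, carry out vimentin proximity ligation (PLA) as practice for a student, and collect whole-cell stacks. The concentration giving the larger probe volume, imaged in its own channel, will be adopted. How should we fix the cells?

Comments: Here one preparation serves both a simple stain and a paired reaction, and it can suit the first while weakening the second. With live-hybridized probes and vimentin, paraformaldehyde gives fewer PLA puncta than methanol and acetone, although probe signal looks similar.

That shortfall can mislead only if puncta enter the conclusion. Your decision rests entirely on probe volume, so even a large undercount cannot change it. Ordinary paraformaldehyde fixation will do, with no comparison of fixatives.

1. Allow 15 minutes' recovery in growth medium.
2. Fix in 1% paraformaldehyde in PBS for 10 minutes.
3. Permeabilize in 0.2% Triton X-100 for 5 minutes, then run the practice PLA.
4. Compare probe volumes using identical imaging settings and thresholds.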